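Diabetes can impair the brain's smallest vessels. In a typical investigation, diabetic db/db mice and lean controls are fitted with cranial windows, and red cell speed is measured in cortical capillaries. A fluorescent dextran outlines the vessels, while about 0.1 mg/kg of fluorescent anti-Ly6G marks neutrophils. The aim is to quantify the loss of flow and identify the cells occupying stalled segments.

Record flow and stalls with dextran alone before giving any antibody, and calculate the deficit from those recordings. In amyloid mice, even this non-depleting dose can increase flow, probably by reducing neutrophil adhesion. Healthy controls, having few stalls, show no apparent gain, so treating both groups alike can still conceal part of a deficit. The evidence is slim and inconsistent between laboratories, and its extension to diabetes needs testing. Check by tracking the same vessels before and after antibody or vehicle in both groups, then testing the group-by-treatment interaction.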